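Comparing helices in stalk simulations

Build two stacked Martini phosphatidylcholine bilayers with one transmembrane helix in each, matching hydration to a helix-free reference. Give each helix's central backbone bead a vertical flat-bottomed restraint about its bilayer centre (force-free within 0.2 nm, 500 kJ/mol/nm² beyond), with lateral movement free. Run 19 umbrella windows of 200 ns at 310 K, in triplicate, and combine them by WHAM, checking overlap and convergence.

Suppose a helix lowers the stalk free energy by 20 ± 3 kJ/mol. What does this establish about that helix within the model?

Let's suppose the 20 kJ/mol is wrong despite good overlap and agreeing replicates, and work backwards. We would need a bias shared by every helix run and missing from the reference. Hydration is matched, so the obvious candidate is the restraint. Could it be pushing the membranes towards a stalk?

We can put numbers on that. The bead moves freely through a 0.4 nm range. Going 0.1 nm beyond the edge costs 2.5 kJ/mol, about kT, and going 0.2 nm beyond costs 10 kJ/mol. To manufacture our result, the two helices would have to press hard against those walls in the flat bilayers and be relieved when the stalk forms. A stable transmembrane helix already sits near the centre, and restraining one bead leaves it free to tilt and the lipids free to rearrange. If the helix instead wants to shift towards the stalk, the restraint opposes that and makes us underestimate the stabilisation. We can check the restraint energies in the existing trajectories, but a large artefact is unlikely.

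Could all the runs have missed slow lateral movement? At a rough Martini diffusion coefficient of 0.01 nm²/ns, a helix travels about 3 nm in 200 ns. That gives it a reasonable chance to approach or leave the stalk in a small patch, and serious trapping would probably show as drift or disagreement between independent runs.

So we can take the result as it stands. In this model, the membrane-spanning helix favours stalk formation by about 20 kJ/mol, nearly 8 kT, relative to helix-free bilayers. That value applies to one copy in each bilayer, at this patch size, lipid composition and hydration. Whether the effect is special to its sequence comes from comparing the other helices under the same conditions.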